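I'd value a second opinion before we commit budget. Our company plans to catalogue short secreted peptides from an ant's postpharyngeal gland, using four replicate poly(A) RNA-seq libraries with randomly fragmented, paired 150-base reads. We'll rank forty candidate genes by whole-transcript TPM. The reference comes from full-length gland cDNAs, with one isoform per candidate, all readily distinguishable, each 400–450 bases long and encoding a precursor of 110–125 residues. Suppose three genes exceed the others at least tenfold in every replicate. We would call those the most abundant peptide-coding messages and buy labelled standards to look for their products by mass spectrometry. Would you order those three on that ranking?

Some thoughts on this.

The ranking is trustworthy if the library treats the forty candidates roughly alike. The most obvious threat is their shortness. Fragmentation and size selection can underrepresent transcripts of 400 to 450 bases, and the effective length correction in TPM becomes sensitive when inserts approach transcript length. That could seriously distort a comparison with long messages. Here, though, the candidates all fall within a narrow size range and share most of the bias. With ordinary insert sizes, the remainder is very unlikely to reach tenfold.

Whole-transcript TPM could also mislead if untranslated regions varied greatly, or if the reference lacked transcript ends or merged isoforms. Full-length gland cDNAs with similar coding lengths and one isoform each largely remove those problems. Because the sequences are readily distinguishable, reads should not be misassigned among paralogues. Differences in base composition, amplification or poly(A) capture could recur across replicates, but nothing described suggests an effect large enough to create this gap. Agreement across four libraries makes a chance outlier unlikely as well.

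The remaining issue is what the ranking is taken to mean. The postpharyngeal gland exchanges material through feeding and grooming, so its contents need not mirror its own transcription. Translation, processing and turnover also separate message abundance from peptide abundance. The proposed claim, however, concerns messages, and mass spectrometry is the appropriate next test of whether their products are present.

Yes, ordering standards for those three is justified. They are very likely the most abundant peptide-coding messages among the forty candidates, and the purchase can proceed as usual, with standards corresponding to the expected mature peptides or their digestion products.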